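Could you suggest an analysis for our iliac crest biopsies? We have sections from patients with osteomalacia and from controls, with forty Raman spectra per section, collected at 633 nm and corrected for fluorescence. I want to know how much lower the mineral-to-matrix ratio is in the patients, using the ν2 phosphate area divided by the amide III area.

Get the ν2 area by fitting. Bone matrix has a shoulder near 393 cm⁻¹, covering about 380–410 cm⁻¹, which plain integration counts as mineral. Your poorly mineralised biopsies would be inflated proportionally the most. Starting the baseline on the shoulder would instead remove true phosphate signal.

1. Subtract any remaining background with a line anchored near 370–378 and 495–505 cm⁻¹, and keep 375–500 cm⁻¹.
2. Fit the mean spectrum with five non-negative Gaussians. Confine the organic one to 388–397 cm⁻¹. Start the phosphate ones at 420, 430, 450 and 460 cm⁻¹, limiting their widths so they cannot absorb the shoulder.
3. Fit every spectrum with centres and widths held near those of the mean fit.
4. Add the four phosphate areas, each 1.0645 × height × full width at half maximum, and divide by amide III. Leave the organic area out.

Confirm that residuals are featureless at 380–410 cm⁻¹ and that different starting values give the same sum. These settings rest on few specimens, so adjust them if either check fails.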